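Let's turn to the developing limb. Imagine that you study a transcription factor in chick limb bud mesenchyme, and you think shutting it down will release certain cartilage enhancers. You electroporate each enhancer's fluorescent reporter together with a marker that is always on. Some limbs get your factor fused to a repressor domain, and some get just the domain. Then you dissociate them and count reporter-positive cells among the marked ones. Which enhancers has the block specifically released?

You will be tempted to circle everything that went up significantly. But ask yourself what would have happened to an enhancer with no connection to your factor. It might have gone up as well. These fusions can give unrelated reporters something like a two- to fourfold lift, possibly by pushing differentiation along. We have little evidence on how widely that holds, so you have to find out in your limbs.

Won't the empty reporter tell you? It may not, because with no enhancer there is hardly any activity to lift.

So bring along a working enhancer from another limb cell type, perhaps tendon, provided your factor governs neither that enhancer nor those cells. Keep the backbone identical, make sure you can count its signal, and give it both treatments.

Now take two ratios. For each reporter, divide its average percentage with the fusion by its average with the domain alone. Then divide the cartilage answer by the tendon answer. If the candidate rose significantly and that second ratio sits clearly above one, and does so again in an independent experiment, you may call it specific. If it is near one, even a tiny p-value cannot separate your candidate from the crowd.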